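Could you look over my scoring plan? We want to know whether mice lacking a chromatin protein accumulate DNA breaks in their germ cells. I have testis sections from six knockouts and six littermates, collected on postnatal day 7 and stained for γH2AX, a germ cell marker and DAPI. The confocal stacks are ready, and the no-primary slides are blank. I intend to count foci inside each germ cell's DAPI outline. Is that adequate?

Yes. Extra care is needed in spermatids, where anti-γH2AX may cross-react with the developing acrosome. That possibility is unconfirmed, and labs disagree about the signal in round spermatids. Blank no-primary slides cannot exclude it, so with older mice you would check an acrosome co-stain and mask only where it overlaps.

Your day 7 testes have no spermatids yet, and therefore no acrosomes. Count foci throughout each DAPI outline as planned, keep one threshold for both genotypes, and compare per-animal values. Confirm any difference with a second antibody and a direct break assay.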